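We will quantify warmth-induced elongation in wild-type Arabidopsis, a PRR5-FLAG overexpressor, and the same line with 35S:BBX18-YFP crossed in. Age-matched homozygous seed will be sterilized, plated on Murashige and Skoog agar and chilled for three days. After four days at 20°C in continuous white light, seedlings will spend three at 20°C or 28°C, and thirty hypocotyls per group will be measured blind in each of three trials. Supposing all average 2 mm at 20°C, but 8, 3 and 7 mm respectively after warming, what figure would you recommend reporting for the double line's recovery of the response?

Let's subtract the 20°C lengths first. Warming adds 6 mm in wild type, 1 mm with PRR5-FLAG and 5 mm in the double line. PRR5 therefore removes 5 mm of response, and the double line regains 4 mm.

Could a growth ceiling flatter that recovery? Arabidopsis hypocotyls can grow well beyond 8 mm, and roughly 2 mm of extra growth daily is reasonable, so we are unlikely to be at a physical limit.

Could the second construct silence PRR5-FLAG? That can happen, particularly with shared promoters, though we'd probably need a substantial protein loss for this much rescue. It would change why growth recovered, but not how much. We'd want an anti-FLAG blot before claiming that BBX18 inhibits PRR5 activity, but the recovery figure makes no such claim.

We should report 80% recovery of the lost warmth response, calculated as (5 − 1)/(6 − 1). Because the baselines match, fold responses of 4, 1.5 and 3.5 also give 80%. We'd calculate it per trial, give the mean and uncertainty, and write: "The double line recovered 80% of the warmth-induced elongation lost in the PRR5-FLAG overexpressor."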